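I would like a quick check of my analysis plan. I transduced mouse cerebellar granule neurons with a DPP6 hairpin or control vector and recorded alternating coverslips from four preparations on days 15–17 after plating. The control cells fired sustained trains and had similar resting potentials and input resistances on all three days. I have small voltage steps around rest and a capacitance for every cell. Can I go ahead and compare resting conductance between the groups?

Yes, you can. Such comparisons tend to understate DPP6 knockdown when the neurons are recorded at around days 8–10, while they are still changing electrically, and matched controls cannot recover the undeveloped effect. You recorded on days 15–17, and your controls fire well and are stable, so that concern does not apply. Calculate G = ΔI/ΔV for each cell, compare knockdown with control within each preparation, and report the difference with its confidence interval across preparations. Give capacitance and culture age alongside it. You do not need further time points.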